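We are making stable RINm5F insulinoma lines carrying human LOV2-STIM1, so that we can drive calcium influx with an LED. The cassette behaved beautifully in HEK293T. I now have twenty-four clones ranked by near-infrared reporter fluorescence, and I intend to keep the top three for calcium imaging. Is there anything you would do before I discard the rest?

Please keep the faint clones until you have imaged them. With only endogenous Orai available, more actuator can yield a smaller calcium rise, however dependable it is in HEK293T. This behavior is documented for HIT-T15 β-cells alone, so treat it as a possibility in RINm5F.

1. Load clones spanning your whole ranking with a red indicator, and record F0 before switching on the LED.
2. Determine (F − F0)/F0 at approximately 100 seconds, counting unresponsive cells too.
3. Chart both response and baseline against reporter level, using two-sided correlation tests. High resting calcium can make a response look small.
4. If the upper ranks do worse, put human Orai1 on the actuator's transcript and compare that cassette with your present one. Expect the matching channel to restore strong expressers and roughly flatten the relationship.

I would favor that paired cassette for routine stimulation, because performance should depend much less on a clone's expression level. For work on the native channels themselves, bank a dim clone that responds well.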